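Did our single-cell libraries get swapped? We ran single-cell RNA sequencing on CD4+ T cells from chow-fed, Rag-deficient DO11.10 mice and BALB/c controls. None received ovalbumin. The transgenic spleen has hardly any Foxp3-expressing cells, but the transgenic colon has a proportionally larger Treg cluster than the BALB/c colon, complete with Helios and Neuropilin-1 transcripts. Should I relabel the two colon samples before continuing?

Ovalbumin-naive mice of this strain can exceed wild type in intestinal Treg percentage while having essentially no thymic and few splenic Tregs. These cells can also look thymic by Helios, Neuropilin-1 and DNA demethylation, so don't relabel on that evidence.

Findings vary between labs, so check your colony. Stain colon, spleen and thymus from untreated mice for Foxp3 and the transgenic receptor, recording counts and percentages. Repeat with mice raised on purified casein diet. Receptor-positive gut Tregs that are missing from the thymus and reduced on purified diet support a real population.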